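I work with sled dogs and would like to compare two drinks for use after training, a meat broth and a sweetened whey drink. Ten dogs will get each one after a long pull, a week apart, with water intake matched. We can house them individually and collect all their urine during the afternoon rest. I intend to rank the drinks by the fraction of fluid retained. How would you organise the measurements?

Collect each dog's faeces for as long as you collect its urine. Log every movement with its consistency and approximate mass, keep it separate from the urine, and enter zero when a dog passes nothing.

You need this because (intake − urine)/intake treats faecal water as water the dog has kept. Unabsorbed carbohydrate holds water in the gut, and human runners given flavoured milk after long runs partly malabsorb it, sometimes with diarrhoea. Those observations do not establish how dogs handle whey, which is why you should check yours. Giving every dog both drinks removes the error only when faecal water losses are equal.

Find the drink that produces less urine. Dog by dog, calculate the urine it saves and the extra faeces it produces, then compare the averages. Without those records, your retention figures are upper bounds.

Accept the ranking if the extra faeces are minor beside the saving. If they come close to it, call the comparison unresolved, unless you can measure faecal water and subtract it along with the urine.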